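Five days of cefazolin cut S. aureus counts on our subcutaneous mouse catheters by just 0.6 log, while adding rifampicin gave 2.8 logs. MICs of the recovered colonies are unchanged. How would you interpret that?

That's the expected pattern for biofilm tolerance. Cefazolin needs growing cells, whereas rifampicin also kills slow-growing, adherent ones. Unchanged MICs fit, because they measure planktonic growth inhibition.

Before claiming more, I'd check a few things:

- Cefazolin has a short half-life in mice, so infrequent dosing could exaggerate its failure. A good response in surrounding tissue would argue against that.
- Intact tubes plug with host tissue, which may limit cefazolin's access. If yours are intact, compare pieces split lengthwise before inoculation and implanted open side down.
- The extra 2.2 logs could be rifampicin alone, so you need that arm to claim synergy.
- Testing a few colonies can miss resistant minorities, so plate sonicate on 1 mg/L rifampicin.
- Rifampicin carryover can depress counts. Rinse explants and check that dilutions scale properly.

Next time, add a pretreatment baseline and a group left untreated for a week after dosing to look for relapse.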